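Candidates seldom share an optimum, so testing them all at one setting rewards those that happen to lie nearest it.

Some sensors detect small molecules through DNA strands that change shape on binding. Screened at one temperature, a good strand may give no signal although it still binds, probably because temperature alters its starting shape. A few degrees away, it works.

Similarly, indole shields certain bacteria from an antibiotic, but mutations can move the protective dose up or down, for reasons that remain unproven. A mutant tried only at the parent strain's dose can be wrongly scored as beyond protection.

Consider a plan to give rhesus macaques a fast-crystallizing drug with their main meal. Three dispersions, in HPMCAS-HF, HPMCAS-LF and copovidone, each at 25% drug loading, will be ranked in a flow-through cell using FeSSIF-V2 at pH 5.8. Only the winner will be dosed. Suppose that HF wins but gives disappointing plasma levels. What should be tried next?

The polymers are the candidates, and pH takes the place of temperature or indole dose. HF needs the highest pH of the three to dissolve, so it has most to lose if the gut is more acidic than the medium. Its lead could disappear in the animal, and a better formulation might have been discarded.

In fed cynomolgus monkeys, intestinal pH is reportedly about 5–6, and HF dispersions that perform well at 5.8 can drop sharply at 5.0–5.5, probably as drug crystallizes in the undissolved matrix. For rhesus macaques and this apparatus, that is a suspicion to test. Repeat the ranking at pH 5.0, 5.5, 5.8 and 6.0, with a crystalline control, and examine the solids left in the cell by diffraction. Poor acidic release with crystals would warn of reduced, long-delayed absorption. Take forward whichever dispersion holds up across the range, and check it in a fed/fasted crossover sampled to 48 hours.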